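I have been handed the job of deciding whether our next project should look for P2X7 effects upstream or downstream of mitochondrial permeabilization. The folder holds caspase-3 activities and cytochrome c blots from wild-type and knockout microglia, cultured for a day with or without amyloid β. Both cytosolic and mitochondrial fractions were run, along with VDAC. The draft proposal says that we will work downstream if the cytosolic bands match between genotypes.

I should base this decision on mitochondrial depletion. After checking that VDAC is stable, I will normalize mitochondrial cytochrome c to it and compare 100 × (1 − treated/untreated) between genotypes, each against its own control. Matching cytosolic bands could conceal an upstream effect, because P2X7 appears to help load released cytochrome c into departing microvesicles. That evidence is thin, so I will pellet and blot vesicles from the next run's medium, however low the LDH. Before calling the depletion release, I need the cytosolic and vesicular gains to account for it.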